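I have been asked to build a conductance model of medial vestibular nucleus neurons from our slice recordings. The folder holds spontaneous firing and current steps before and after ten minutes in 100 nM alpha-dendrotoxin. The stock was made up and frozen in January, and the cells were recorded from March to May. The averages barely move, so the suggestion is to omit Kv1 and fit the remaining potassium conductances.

If I omit a real current, the fit will push its work onto the others, so I need to trust this null. Dendrotoxin may weaken within weeks even when properly frozen, and every recording falls beyond the suggested four weeks. That limit rests on one laboratory's retrospective observation, so a direct test matters more. Plotting effect against age will help little without any young aliquots.

I will run a leftover aliquot through the original perfusion system and look for increased spontaneous inhibitory currents in Purkinje cells. Success would support the spring recordings. Failure would not date the loss, and we would need to repeat them with fresh, verified toxin.

Real block might lower threshold by only 1.5 to 4 mV, which depolarization can conceal by inactivating sodium channels. I therefore need sweeps with fast synapses blocked and interspike voltage returned to control by steady current. I will average at least 50 peak-aligned spikes per condition and read threshold at 10 V/s.

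Until active toxin gives confidence intervals excluding meaningful effects, I will fit versions with and without Kv1.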